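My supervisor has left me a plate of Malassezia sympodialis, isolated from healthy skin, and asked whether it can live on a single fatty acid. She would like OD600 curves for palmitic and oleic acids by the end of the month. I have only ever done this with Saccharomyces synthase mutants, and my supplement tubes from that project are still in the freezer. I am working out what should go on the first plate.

I should make fresh stocks in Tergitol NP-40 and compare carriers before judging this isolate. My old tubes contain Brij-58. That suits Saccharomyces, but starved M. furfur and M. pachydermatis won't grow in it even with 1 mM palmitic or oleic acid. Both grow efficiently on those acids in 1% Tergitol, which doesn't feed them itself. The evidence is narrow and doesn't cover M. sympodialis, so my first plate gets each carrier with and without 1 mM palmitic acid.

Carried-over lipid could make Brij appear to work weakly. I'll therefore suspend colonies in water and starve about 5 million cells per ml in minimal medium without lipid or detergent, shaking for three days at 33°C. Returning some to Dixon medium will show whether this species tolerates that.

I'll dilute cells and warmed, filtered stocks (10 mM acid in 10% carrier) tenfold into 150 µl cultures, read hourly for 72 hours, subtract matching cell-free blanks and check microscopically for aggregates. If Tergitol gives growth only with palmitic acid, I'll move on to oleic acid. If neither carrier works, I still can't call the chain unusable.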